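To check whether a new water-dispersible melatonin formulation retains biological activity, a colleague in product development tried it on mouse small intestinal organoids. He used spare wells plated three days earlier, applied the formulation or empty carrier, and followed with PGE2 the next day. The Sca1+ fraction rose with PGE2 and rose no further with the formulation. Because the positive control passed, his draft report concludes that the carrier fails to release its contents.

This test cannot support that conclusion, because even free melatonin can fail to enhance PGE2 when added on Day 3. It appears to sustain the YAP activity that organoids generate during roughly their first 72 hours. PGE2 keeps working after that activity wanes, so his control can pass while a good formulation fails.

He should plate new fragments and, on Day 1, apply formulated or free melatonin at 500 µM, alongside carrier and solvent controls. On Day 2, he should renew each with or without 500 nM PGE2, reducing it if saturating. On Day 3, he should measure death and the live-cell Sca1+ percentage.

For each preparation and biological replicate, enhancement is (melatonin with PGE2 − matching blank with PGE2) − (melatonin − matching blank). Clu expression should confirm positive results. Poor release becomes a reasonable suspicion if free melatonin repeatedly enhances and the formulation does not.

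The mechanism is inferred and the evidence is limited to high-dose melatonin, so he should verify his timing with daily nuclear YAP staining through Day 4.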